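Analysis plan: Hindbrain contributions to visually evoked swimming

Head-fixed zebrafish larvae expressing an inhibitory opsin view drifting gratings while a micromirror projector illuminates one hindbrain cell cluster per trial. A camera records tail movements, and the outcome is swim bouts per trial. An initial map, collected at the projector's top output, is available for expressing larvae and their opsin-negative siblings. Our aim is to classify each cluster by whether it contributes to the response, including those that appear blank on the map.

Blank clusters will remain unclassified until tested under weaker illumination. A map made at top output can omit contributing cells, because a behavioral effect may be present at low irradiance and lost at high irradiance. The precedent is a narrow one in flies, so we will assume no particular response shape.

Each cluster will receive 1, 5, 20 and 100 percent output, calibrated at the specimen, with spot size and exposure timing held constant. Opsin-negative siblings will receive every condition, since larvae may see the projected light.

The effect for each cluster and level will be the mean bout count in expressing larvae minus that in siblings. A mixed model accounting for repeated trials within larvae will provide confidence intervals and the genotype-by-irradiance test, with correction across clusters and levels. Spontaneous swimming will be checked for general impairment.

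Effects restricted to an end of the range will prompt its extension, and all hits will be retested in another clutch. We will publish a map for every level. The label "dispensable" requires verified inhibition and negligible effects on all maps.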